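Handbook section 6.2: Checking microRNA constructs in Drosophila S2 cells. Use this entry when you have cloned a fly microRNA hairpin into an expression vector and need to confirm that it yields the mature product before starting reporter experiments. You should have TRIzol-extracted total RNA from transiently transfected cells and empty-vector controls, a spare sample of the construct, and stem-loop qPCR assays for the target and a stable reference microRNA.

1. Split each RNA into digested and mock aliquots. Vector DNA survives extraction and can be read as mature microRNA. No-RT wells cannot clear a sample, since this signal mostly depends on reverse transcriptase.
2. Mix 5 µg RNA, 4 units of RNase-free DNase I, 2 µL of 10× buffer, 40 units of RNase inhibitor and water to 20 µL. Omit DNase from the mock, so that only digestion differs.
3. Hold at 37°C for one hour. Add EDTA to 5 mM to protect the RNA, inactivate at 75°C for 10 minutes, and chill.
4. Requantify, dilute to 2 ng/µL, and use 5 µL per 15 µL reverse transcription to keep inputs equal.
5. Estimate inflation as 2^(ΔCt digested − ΔCt mock), where ΔCt is target Ct minus reference Ct. Few assays have been characterized, so check each new one. A value within replicate error of one makes digestion optional for that assay and sample type.
6. Process RNA-free construct both ways to confirm that it gives a signal and that DNase removes it.
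7. Approve constructs on digested values, because an inactive construct could otherwise pass.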